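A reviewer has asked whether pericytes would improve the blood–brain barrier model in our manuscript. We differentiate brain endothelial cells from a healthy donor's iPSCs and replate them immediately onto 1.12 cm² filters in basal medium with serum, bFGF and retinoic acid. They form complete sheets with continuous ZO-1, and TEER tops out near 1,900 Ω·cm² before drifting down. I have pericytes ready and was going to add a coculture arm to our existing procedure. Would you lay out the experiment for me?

Change your seeding medium before adding that arm. It lacks ROCK inhibitor, which helps freshly dissociated cells attach and spread just as it helps thawed ones. Without it, you may be losing about half your TEER. Pericytes can recover that loss, so you could report a twofold improvement that disappears against properly plated cells. Continuous ZO-1 and readings above 1,500 Ω·cm² do not rule this out.

1. Lift the cells with Accutase for 15–20 minutes and combine them in endothelial medium.
2. Reserve a portion for your existing procedure, and **add 10 µM Y-27632 to the rest**. The treated cells provide your main comparison.
3. Seed both portions at the same density on collagen IV/fibronectin-coated filters. Each portion needs two monoculture and two coculture filters. Include cell-free blanks.
4. After 24 hours, refill both compartments with endothelial medium lacking the inhibitor.
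5. Now transfer the coculture inserts to wells holding about one pericyte for every five endothelial cells. Waiting avoids dosing the pericytes. Do not put them on the endothelial seeding surface or switch to pericyte medium, since either undermines the barrier.
6. Measure every day for a week. TEER is (sample ohms − blank ohms) × 1.12 cm².
7. Complete at least three independent differentiations. Give the reviewer absolute peaks, plus time courses divided by each differentiation's treated monoculture peak.

If treated cocultures rise above treated monocultures that are themselves high and stable, you can reply that pericytes tighten your model further. If the benefit appears only with your old seeding method and ends near the treated monoculture value, reply that they compensate for replating stress.

The evidence for this rescue comes from one laboratory and one donor background, and pericyte effects vary elsewhere, so either outcome is possible. Three differentiations may also miss a small gain. Limit your reply to paracellular tightness.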